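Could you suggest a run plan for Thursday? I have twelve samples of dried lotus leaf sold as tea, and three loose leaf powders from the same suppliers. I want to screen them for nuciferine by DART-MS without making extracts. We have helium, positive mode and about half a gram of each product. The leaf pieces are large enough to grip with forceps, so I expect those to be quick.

Enclose the leaf pieces as well as the powders. Dry leaf held in forceps can scorch and shed into the inlet, where debris may make later teas look positive. Filter paper retains the solids while letting desorbed compounds through.

1. With gloves on, fold a 7 cm disc of qualitative cellulose filter paper (80 g/m²) in half twice. Make a fresh cone for every portion.
2. Put 10 mg of leaf or 20 mg of powder in the tip, and clamp it shut without glue or staples.
3. Leave 3 cm between source and inlet. Fix the tip on the gas axis at a repeatable height, with the holder outside the stream.
4. Run helium at 3 L/min for 30 seconds. Start leaves at 350 °C with a 50 V grid, and powders at 200 °C with 350 V.
5. Tune height and temperature on triplicates until nuciferine consistently exceeds a signal-to-noise ratio of 3, staying within 400 °C and one minute.

Run empty cones at each setting and after strong samples, and look for debris and scorching. Paper can weaken minor ions, so confirm important negatives by extraction and LC-MS/MS.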